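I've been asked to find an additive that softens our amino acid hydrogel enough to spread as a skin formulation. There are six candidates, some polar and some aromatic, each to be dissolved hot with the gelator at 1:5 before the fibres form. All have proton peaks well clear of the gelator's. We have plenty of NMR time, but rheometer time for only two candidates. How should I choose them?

Spectral overlap is the usual headache with mixtures, but these peaks are already resolved.

My instinct is to borrow the protein screen, and pick whatever most reduces the gelator's saturation transfer difference (STD). But my receptor would be assembling in the presence of its supposed competitors. A structure like that has no set capacity. It can take in new building blocks, and both its amount and its turnover can change, so a weaker binding signal needn't mean that anything was pushed off.

Gelator STD could drop because more gelator is dissolved, which I want. It could also drop when an additive joins the fibres, probably because release slows. My top hit might therefore stiffen the gel, even if it's bulky and visibly exchanging.

Since a fall is compatible with any mechanical outcome, I'll choose by where the molecules end up. Once intensities plateau, I'll take fully relaxed proton spectra against a coaxial standard and calculate the solid fraction as 1 − visible/total concentration, alongside an additive-free gel with the same gelator content. Then I'll look for rigid additive by carbon-13 cross-polarisation magic angle spinning (CP/MAS), keeping the gels wet so that solutes don't precipitate. The best prospects will raise dissolved gelator while showing neither CP/MAS peaks nor STD of their own, and the two that fit best will go to the rheometer.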